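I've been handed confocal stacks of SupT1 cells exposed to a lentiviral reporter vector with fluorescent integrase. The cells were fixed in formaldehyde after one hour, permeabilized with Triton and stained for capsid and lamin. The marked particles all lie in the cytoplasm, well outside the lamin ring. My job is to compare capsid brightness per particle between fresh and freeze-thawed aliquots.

Could the antibody be missing capsid here? That happens inside nuclei, where CPSF6 covers it, and in T cells it takes both PF74 and methanol to restore the signal. These particles are all cytoplasmic, however, so they need no unmasking and the Triton stain is suitable.

I'll use the existing stacks. I'll outline particles in 3D from the integrase channel, measure mean capsid intensity in each, normalize to identically stained glass-bound particles from the fresh aliquot, and compare the two distributions.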